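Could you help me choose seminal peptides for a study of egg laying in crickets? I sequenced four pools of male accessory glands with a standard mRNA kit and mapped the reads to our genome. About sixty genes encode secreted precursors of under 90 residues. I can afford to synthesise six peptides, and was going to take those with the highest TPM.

Sequencing reads come from untranslated RNA as well as coding RNA, and in genes like yours, most can fall in a long 3′ untranslated region. TPM counts them all, so your six could include a peptide the crickets hardly make.

Before ordering, rerank by coding depth: the bases aligned within each precursor's coding sequence, divided by that sequence's length. Open the favourites from both lists in a genome browser, and demote any whose standing depends on reads beyond the stop codon. Evidence for this correction is limited, so look for your choices in gland fluid by mass spectrometry if you can.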